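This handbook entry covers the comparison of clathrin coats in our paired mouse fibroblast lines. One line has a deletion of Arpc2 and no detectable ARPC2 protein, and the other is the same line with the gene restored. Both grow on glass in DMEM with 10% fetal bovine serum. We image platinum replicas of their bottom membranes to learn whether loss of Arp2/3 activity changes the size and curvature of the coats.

Use the normal growth medium for both lines. Serum is a concern when Arp2/3 is inhibited with CK-666, since many branched networks survive that drug in 2–10% serum. These cells lack an essential subunit of the complex, so serum has neither a drug to inactivate nor functional Arp2/3 to stimulate. A direct comparison is appropriate.

1. Plate both lines on the same day, at similar density and on identically coated coverslips. Adhesion affects clathrin lattices, so the surface and time since plating must match.
2. Keep both in 10% serum until harvest. Starving them would not make the deletion more complete, and would itself increase the size and frequency of flat lattices.
3. Place each coverslip in ice-cold 100 mM PIPES-KOH, pH 6.9, containing 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. This buffer preserves actin filaments once the cells are opened.
4. Unroof with a one-second sonication pulse and fix at once in 2% glutaraldehyde, because exposed structures deteriorate with delay. Prepare replicas of both lines together so that processing differences do not resemble a phenotype.
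5. Code the samples and choose fields by a fixed rule. Large coats attract the eye and are otherwise easily oversampled.
6. Record whether each lattice touches branched actin. Networks in the restored line show that the preparation preserved them. Expect unbranched filaments in both lines, since their assembly does not require Arp2/3.
7. Classify coats as flat, domed or spherical, and measure their areas. Summarize by cell and repeat with independent cultures, because coats on one membrane are not independent observations.
8. Check any size difference by fluorescence in intact cells to exclude an unroofing artifact.

Report the difference as the effect of sustained Arp2/3 loss at the attached membrane. It may include adaptation to the deletion, and it does not describe the upper cell surface.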